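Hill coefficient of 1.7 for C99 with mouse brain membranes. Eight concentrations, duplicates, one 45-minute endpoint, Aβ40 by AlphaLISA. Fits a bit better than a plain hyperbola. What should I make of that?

I wouldn't read it as cooperativity yet. An extra parameter almost always improves the fit, and eight concentrations in duplicate constrain a Hill coefficient poorly. Check its 95% confidence interval and compare the models with an extra sum-of-squares F test. If the interval includes 1, keep the hyperbola and report an apparent Km.

If the curvature holds up, these are the likeliest causes, in order:

- The readout may underestimate low Aβ40. Alpha counts are nonlinear, so interpolate from a four-parameter standard curve in reaction matrix containing inhibited membranes. Check that the lowest samples exceed the quantification limit.
- If your C99 was frozen, especially for over a week, the low points may lag or scatter despite a strong plateau, probably because aggregates distort the bead signal.
- The top of the curve may be flattened. Excess C99 can compete for the antibody recognising the shared Aβ region, while detergent from the stock can inhibit the enzyme. Equalise substrate buffer across reactions and dilute further before detection.
- Low C99 concentrations may be depleted by adsorption or other brain proteases. Use low-binding tubes, less membrane and a protease inhibitor cocktail without pepstatin. Include 1,10-phenanthroline to protect Aβ from metalloproteases.
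- The endpoint may miss the initial rate. A lag while C99 mixes into the membranes can distort the curve, so use slopes from the linear phase.

The quickest bench check is to spike low and moderate amounts of Aβ40 into inhibitor-blocked reactions across the C99 range. Recovery that falls with rising C99 indicates detection interference, while poorer recovery from spikes added before incubation than after indicates product loss. Synthetic Aβ40 can miss aggregation artifacts, so also serially dilute real low-substrate reactions. Concentration multiplied by dilution factor should stay constant.

Next, sample low, middle and high C99 at 0, 15, 30, 45 and 60 minutes. Repeat the titration within the linear window, using C99 straight from purification, about twelve concentrations, several below half saturation, and three independent membrane preparations. Include an L-685,458 blank at each concentration.

If the coefficient stays near 1.7 with fresh C99 and samples dilute proportionally, report it with K0.5 as apparent positive cooperativity. Even then, substrate partitioning or C99 dimerisation could explain it without interacting sites on the enzyme.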